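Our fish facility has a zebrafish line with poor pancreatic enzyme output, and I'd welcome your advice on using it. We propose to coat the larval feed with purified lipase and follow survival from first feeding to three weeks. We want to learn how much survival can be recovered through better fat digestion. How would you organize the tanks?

I would first find out whether added protein alone helps your fish. In pectinase-null leaf beetle larvae, boiled enzyme or bovine serum albumin (BSA) gives a partial rescue. That may not carry over to zebrafish, but if it does, lipase versus plain coating would overstate the contribution of fat digestion.

Pilot plain coating against BSA at the intended lipase mass, using several tanks each. Record survival and estimate feed eaten per live fish. If BSA improves survival, plan for narrower differences. If you cannot pilot, provisionally put the protein controls halfway between plain coating and lipase, and explore values on both sides. Choose tank numbers for the smallest difference that matters, allowing about fourfold more fish when a difference halves.

Then randomize tanks to four concurrent feeds: plain coating, active lipase, boiled lipase shown to be inactive, and BSA. Keep the added protein masses equal and the coating ingredients identical. Read the general protein effect from BSA versus plain coating, and use active versus boiled lipase to answer your question.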